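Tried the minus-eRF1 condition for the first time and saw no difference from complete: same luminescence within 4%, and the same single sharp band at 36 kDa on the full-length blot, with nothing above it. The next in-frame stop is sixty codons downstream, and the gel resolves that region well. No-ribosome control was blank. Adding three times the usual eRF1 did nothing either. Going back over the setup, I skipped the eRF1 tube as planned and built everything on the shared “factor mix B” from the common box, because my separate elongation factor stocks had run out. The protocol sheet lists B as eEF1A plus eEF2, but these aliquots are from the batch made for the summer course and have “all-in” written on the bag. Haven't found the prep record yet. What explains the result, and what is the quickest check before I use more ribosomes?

Factor mix B very probably contains eRF1, perhaps with eRF3, so your minus condition was never really minus. An “all-in” batch for a course could easily include termination factors regardless of the protocol sheet. That would explain the identical signal and band, and why extra eRF1 did nothing. The single 36 kDa band is the stronger clue. Without release factor, I would expect peptidyl-tRNA or readthrough product at about 43 kDa. Luminescence can stay high over a long incubation even without eRF1, probably because near-cognate tRNAs decode the stop and the extended enzyme remains active.

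The quickest check uses no ribosomes. Run B on an anti-eRF1 Western beside a dilution series of your eRF1 stock, down to about one fiftieth of the working dose, loading one reaction's worth of B and five to ten times that. Include a little of your ribosome preparation and the other shared protein components if you can spare them. Coomassie alone could mislead you, because eRF1 and eEF1A both run near 50 kDa. If you have no antibody, an anti-tag blot may help if the eRF1 is tagged and distinguishable from the other factors, or mass spectrometry will settle it. Meanwhile, ask whoever prepared the course reagents, and put a warning on the bag.

If B is positive, borrow or prepare separate eEF1A and eEF2. Then run three small reactions: clean factors without eRF1, the same with eRF1, and the same with B instead of eRF1. B should restore the single 36 kDa band. If B is negative, the next suspect is eRF1 carried over with the ribosomes or native factors, since a little can turn over many times. A high-salt wash of the ribosomes, or further purification of the positive component, should deal with that.

For the repeat, take early and late time points and use a neutral Bis-Tris gel with mild sample heating, with and without RNase A. Boiling in alkaline buffer can hydrolyse peptidyl-tRNA and make a stalled chain look released. The balance of stalling and readthrough varies between systems, so check for both: an RNase-sensitive band roughly 20 kDa above your product, and RNase-resistant product at 43 kDa or above. Either will show that the omission has worked, more reliably than endpoint luminescence, even if some 36 kDa protein remains.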